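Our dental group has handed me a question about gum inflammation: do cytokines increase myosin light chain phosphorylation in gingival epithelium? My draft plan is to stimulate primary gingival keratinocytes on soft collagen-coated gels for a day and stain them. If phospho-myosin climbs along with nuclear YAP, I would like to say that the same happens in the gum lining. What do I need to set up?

I need layered tissue. In human skin models, psoriasis-like cytokines raise this phosphorylation in monolayers, soft gels included, and lower it in reconstructed epidermis, while nuclear YAP rises in both. Gingiva could agree or reverse, so I'll assume neither. I'll stain treated and untreated monolayers and stratified gingival tissue from several independent cultures, confirm stimulation by a rise in IL-8, and compare background-subtracted phospho-myosin intensity. I'll report the direction found in the tissue, and keep the gels provisionally for this condition only if they match it.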